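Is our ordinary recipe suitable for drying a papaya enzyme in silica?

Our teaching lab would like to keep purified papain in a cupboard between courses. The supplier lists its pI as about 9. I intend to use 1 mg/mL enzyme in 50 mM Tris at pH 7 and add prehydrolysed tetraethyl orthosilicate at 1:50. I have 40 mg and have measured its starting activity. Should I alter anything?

Best answer: Keep your recipe. Poor capture in Tris is a concern for acidic or near-neutral proteins, which probably attract anionic silica too weakly. With a pI around 9, your papain is positively charged at pH 7, so there is no reason to switch to glycine.

Do the customary 1 mL check first. React for an hour, centrifuge at 14,500 × g, rinse with water, and confirm that little protein remains in either liquid. Then run the batch, collect it on 0.7 μm glass fibre, wash it and dry it for 24–48 hours.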